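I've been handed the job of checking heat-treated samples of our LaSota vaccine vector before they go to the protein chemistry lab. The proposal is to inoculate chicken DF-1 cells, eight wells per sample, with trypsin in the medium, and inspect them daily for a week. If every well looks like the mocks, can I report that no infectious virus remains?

That report would rest on the absence of one outward sign. Where the sign takes more than the activity itself, its absence can conceal plenty of activity. I remember that E. coli strains making abundant capsule can form barely slimy colonies, probably because sliminess also depends on shedding the polymer.

For me, the outward sign is cell damage, and DF-1 may show none with this kind of vector even after seven days. Unheated vaccine could pass my test. I could conclude nothing, and might send out live material labeled inactive.

I need cells on which infection shows. HEK293 may give just a few rounded cells with a vaccine construct, however convincing a GFP control looks. I'll use adherent Vero in serum-free VP-SFM with glutamine and 1 µg/mL TPCK-trypsin, checking for aggregates and monolayer disruption on days 4 and 7. Only if dilutions of the same vaccine, unheated, score clearly and the mocks stay healthy will I report "none detected", with the assay's detection limit.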